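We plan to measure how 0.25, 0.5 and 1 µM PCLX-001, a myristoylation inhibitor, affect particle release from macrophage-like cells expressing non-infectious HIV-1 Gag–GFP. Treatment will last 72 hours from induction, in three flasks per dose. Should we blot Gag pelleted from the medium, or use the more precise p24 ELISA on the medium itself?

One option lumps different fates of a substance together. That inflates the fate of interest, and misranks treatments that enlarge the others. Scoring rehydration as intake minus urine similarly flatters concentrated milk drinks, by counting their extra stool water as retained.

Here the ELISA lumps soluble Gag with particles, so an inhibitor could pass for a stimulant of budding.

Choose the blot. In this line, p24 climbs with dose to about triple the vehicle value, while pelleted Gag becomes undetectable, probably because unassembled Gag still exits. Clear at 3,000 g for 10 minutes, then spin through 20% sucrose at 120,000 g for an hour at 4°C. Load equal proportions, and plot pelleted Gag relative to vehicle, with cellular Gag and viability alongside.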